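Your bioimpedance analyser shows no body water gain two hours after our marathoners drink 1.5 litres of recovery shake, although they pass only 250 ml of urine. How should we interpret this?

Most likely the fluid is still in the runners and the analyser cannot see it. They should be about 1.1 to 1.2 kg heavier, less any continued sweating or stool, so weigh them to confirm.

There are three likely reasons for the flat reading.

1. The fluid is still in the trunk. A rich shake empties slowly, and the trunk contributes only about a tenth of whole-body impedance, so gut fluid barely registers.
2. The post-race baseline was distorted. Warm skin, sweat and high limb blood flow lower impedance and inflate estimated water, so cooling down can mask a real gain. Take the baseline after 30 to 60 minutes of cooling, before drinking, with dry skin and the same posture and electrode positions.
3. The change is near the method's limit. A litre is only 2 to 3% of body water, and shifting electrolyte concentrations also affect the estimate.

Check that the current weight was entered at each test, since the equation uses it, then compare raw resistance. If weight rose with little change in resistance, these limitations explain it. If weight didn't rise, look for unfinished drinks, sweating or unrecorded toilet visits.

Low urine output doesn't prove absorption, though. After a marathon, a concentrated shake, especially a milk-based one, may be partly malabsorbed and hold water in the bowel, so ask about loose stools, including after your two-hour reading.

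For your study, report net fluid balance from mass, intake, urine and stool, weighing runners before and after bowel movements with the bladder already empty. Add haemoglobin and haematocrit if you need evidence that the fluid has reached the circulation.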